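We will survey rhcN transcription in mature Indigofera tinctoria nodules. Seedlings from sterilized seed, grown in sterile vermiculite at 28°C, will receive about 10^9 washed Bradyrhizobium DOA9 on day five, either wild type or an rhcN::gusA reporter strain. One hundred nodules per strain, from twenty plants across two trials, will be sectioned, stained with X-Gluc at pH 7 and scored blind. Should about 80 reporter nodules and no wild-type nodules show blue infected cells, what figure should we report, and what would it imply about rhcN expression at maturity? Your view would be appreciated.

X-Gluc turns blue wherever a β-glucuronidase cleaves it and the product oxidizes, so the first question is whether a plant or bacterial enzyme could supply your signal. Plant background activity is mostly favoured by acidic conditions, bradyrhizobia generally have little or none, and sterile growth limits contaminants. More decisively, your wild-type nodules contain the same host tissue and essentially the same bacterium. If background explained the colour, they would stain about as often as the reporter nodules. Zero of 100 puts background below roughly 3%, far short of 80%.

GUS is also stable, so blue cells could partly reflect earlier transcription. To explain the whole result, enzyme made during early infection would have to remain visible through extensive bacterial multiplication and weeks of development. Dilution makes that less likely than expression within the nodule, although staining cannot tell you that transcription was occurring on the day of harvest.

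Finally, if your fusion disrupts rhcN, you are measuring its promoter in a secretion-deficient strain. That is worth stating, but it is unlikely to create promoter activity from nothing, and the nodules are evidently infected. It would mainly matter if reporter nodules developed noticeably differently from wild-type ones.

You should report that about 80% of reporter nodules (80 of 100) had GUS-positive infected cells, against 0 of 100 wild-type nodules, with no background correction needed. A simple 95% interval is roughly 71 to 87%, somewhat wider once you allow for nodules sharing a plant. The reasonable reading is that the rhcN promoter is, or has recently been, active in the bacteria of most mature nodules. The figure does not measure expression strength or effector secretion, and the unstained fifth may simply be below detection.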